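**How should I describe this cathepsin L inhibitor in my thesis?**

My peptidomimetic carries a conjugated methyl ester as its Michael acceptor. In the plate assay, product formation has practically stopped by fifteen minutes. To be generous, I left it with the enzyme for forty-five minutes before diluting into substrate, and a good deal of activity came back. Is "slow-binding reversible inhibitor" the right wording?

You cannot tell yet. A gentle Michael acceptor may block turnover quickly but remain able to leave for hours, so the plate assay cannot tell you how long to wait.

Run 1-hour and 12-hour preincubations, each with its own vehicle tube, since the enzyme also fades unaided. Dilute 100-fold into substrate and express each final rate as a fraction of its control. Write "reversible over twelve hours" only if that fraction stays substantial and steady. A slide towards zero suggests slow irreversible inactivation, which you should check by native mass spectrometry after removing unbound compound.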